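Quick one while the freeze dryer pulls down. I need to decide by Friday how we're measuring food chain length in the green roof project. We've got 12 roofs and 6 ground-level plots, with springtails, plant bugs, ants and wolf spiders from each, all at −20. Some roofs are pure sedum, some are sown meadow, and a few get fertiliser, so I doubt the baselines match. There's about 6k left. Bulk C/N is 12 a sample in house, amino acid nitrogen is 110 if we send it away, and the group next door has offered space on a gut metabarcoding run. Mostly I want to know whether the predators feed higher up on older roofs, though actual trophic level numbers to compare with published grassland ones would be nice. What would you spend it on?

I'd spend most of it on bulk, because the age question needs replication. Ten samples per site (four spiders, plus two each of springtails, bugs and ants) cost 2,160. Express spider δ15N relative to each site's bugs and springtails to handle the baselines, and treat roofs as your replicates, checking that age isn't confounded with planting or fertiliser.

For comparable trophic levels, pilot amino acids on spiders and bugs from three sites, for 660. Spiders appear to raise Glu minus Phe by only about 1.9‰ instead of 7.6‰, so the standard equation puts them about 0.75 too low. For them, use TP = 2 + (Glu − Phe + 8.4 − 1.9)/7.6, where 8.4 assumes C3 plants, and check how published spider values were calculated. Buy another nine pairs across the age range (1,980) only if the corrected pilot looks sensible. Otherwise, estimate levels from bulk. Grind each sample and split it between methods.

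Take the metabarcoding if it's nearly free, since it identifies prey but won't give chain length. Remove the spider abdomens before drying and keep them frozen.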